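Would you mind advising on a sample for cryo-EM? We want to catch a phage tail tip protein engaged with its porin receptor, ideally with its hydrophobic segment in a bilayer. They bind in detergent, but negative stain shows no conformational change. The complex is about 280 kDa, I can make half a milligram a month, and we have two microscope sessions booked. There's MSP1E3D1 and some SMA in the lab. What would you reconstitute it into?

I'd use MSP1E3D1 nanodiscs, reconstituting the porin first and adding the tip afterwards, so its hydrophobic segment meets a bilayer. Try POPC/POPG at 3:1 and DMPC in parallel, screening around 60 to 100 lipids per MSP (more for DMPC) with discs in excess, then Bio-Beads and size exclusion. Lipids that suit a receptor can still block its partner's insertion, and thin, saturated DMPC suits the BamA-docking toxin CdiA. Your tip may differ, so check each lipid beforehand by carbonate-washing liposomes with and without porin.

The discs are about 12 nm across, so a trimeric porin leaves little free lipid. If yours is trimeric, get the larger MSP2N2. I'd skip SMA, which gives tight discs and dislikes divalent cations.

Negative stain can miss insertion, but the trigger may also be absent, so test 37 °C incubation, calcium and the host's LPS on small aliquots. Use session one to screen at 0.5 to 2 mg/ml and collect a small dataset. If nothing inserts, try small proteoliposomes for session two, with the detergent complex as backup.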